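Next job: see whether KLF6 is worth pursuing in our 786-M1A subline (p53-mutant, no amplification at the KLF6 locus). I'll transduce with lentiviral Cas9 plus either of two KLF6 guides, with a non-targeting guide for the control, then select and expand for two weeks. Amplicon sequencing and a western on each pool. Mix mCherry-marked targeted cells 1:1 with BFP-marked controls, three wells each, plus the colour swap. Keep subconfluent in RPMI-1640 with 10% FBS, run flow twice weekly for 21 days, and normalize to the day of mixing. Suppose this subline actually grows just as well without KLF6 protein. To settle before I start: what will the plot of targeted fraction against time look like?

If KLF6 is dispensable, both populations divide at the same rate, so the targeted fraction should stay near 50%, or 1.0 after normalization.

The one asymmetry is that the KLF6 guides cut DNA and the non-targeting guide does not. Could cutting alone cause a decline? It would have to keep slowing the cells after mixing. Cutting toxicity is strongest when many copies of a locus are cut or when intact p53 arrests the damaged cells, and neither applies to this subline. Timing also works against it. Most cutting and repair happen within roughly the first week, and indels generally destroy the target site, so continued Cas9 expression does little more. Cells lost during the two weeks of expansion are gone before I set the baseline. Any remaining cost should be too small to give a convincing slope.

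The straightforward expectation holds. Both guides, in both colour arrangements, should give an essentially flat line through day 21, with a few percentage points of scatter, even though sequencing and the western confirm the knockout.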